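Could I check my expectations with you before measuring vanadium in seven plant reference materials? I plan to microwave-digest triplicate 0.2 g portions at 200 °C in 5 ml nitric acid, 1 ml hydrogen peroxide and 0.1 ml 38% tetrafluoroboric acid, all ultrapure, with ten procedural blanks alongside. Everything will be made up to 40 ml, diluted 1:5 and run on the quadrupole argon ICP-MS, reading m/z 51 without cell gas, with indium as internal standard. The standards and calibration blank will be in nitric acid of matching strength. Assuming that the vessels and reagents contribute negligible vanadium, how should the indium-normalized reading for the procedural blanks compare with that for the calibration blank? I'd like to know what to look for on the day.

I start with what the procedural blanks contain that the calibration blank lacks, which is boron and fluorine. The tetrafluoroboric acid supplies roughly 6 mg of boron, giving about 30 mg/L after both dilutions. Boron is 80% boron-11, which combines with argon-40 to form ArB+ at m/z 51, and a quadrupole without cell gas cannot separate that from vanadium.

Would enough form to matter? If I assume, roughly, an apparent vanadium response of one to ten parts per million of the boron concentration, I get 0.03 to 0.3 µg/L. With the overall thousandfold dilution, that is 0.03 to 0.3 mg/kg, comparable to the vanadium in many plants. Indium corrects sensitivity changes, so it cannot remove this added signal.

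I therefore expect the procedural blanks to read clearly and fairly consistently above the calibration blank, even with no vanadium contamination. On the day, I would run nitric acid with increasing amounts of tetrafluoroboric acid, or pure boric acid, and look for m/z 51 rising with boron, allowing long rinses for boron memory. Subtracting procedural blanks will remove much of the offset, but argide formation can vary with matrix and drift. For low-vanadium materials, I would use helium collision mode or an ammonia reaction mode if available, and confirm that the blanks fall.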